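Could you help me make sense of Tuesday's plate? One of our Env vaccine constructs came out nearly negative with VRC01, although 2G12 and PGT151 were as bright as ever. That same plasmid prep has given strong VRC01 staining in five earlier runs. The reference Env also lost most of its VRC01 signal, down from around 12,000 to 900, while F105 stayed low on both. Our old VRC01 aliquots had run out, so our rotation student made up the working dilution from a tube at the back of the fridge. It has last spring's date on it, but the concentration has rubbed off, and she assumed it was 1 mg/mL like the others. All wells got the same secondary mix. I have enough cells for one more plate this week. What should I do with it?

Use the plate to test that VRC01 tube, which is probably more dilute than assumed, or degraded. The reference dropped too, while 2G12 and PGT151 held, so your construct and secondary look fine.

First get a trusted VRC01 aliquot and measure the suspect tube's A280 (1 mg/mL IgG reads about 1.4, provided there is no carrier protein).

Titrate both stocks on the reference and your construct, in threefold steps from 10 µg/mL, with PGT151, secondary-only and untransfected controls. If the trusted stock restores staining, you have your answer and your repeat data. A shifted curve means less active antibody, so retire that tube.

If you can't borrow VRC01, titrate from tenfold above Tuesday's concentration and include another CD4 binding site antibody, such as 3BNC117.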